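The purpose of a trypsin digest is to release peptides from which proteins can be named. With protein precipitated onto beads, a cool overnight digest names fewer than a short, hot one with heat-stable enzyme. The untested explanation is that much of the precipitate stays buried.

Now consider blocking a transporter by modifying a site that faces into the cell. Even abundant, supposedly permeant reagent inhibits poorly until detergent opens the membrane. Extra time in one case, and extra reagent in the other, seem unable to replace access.

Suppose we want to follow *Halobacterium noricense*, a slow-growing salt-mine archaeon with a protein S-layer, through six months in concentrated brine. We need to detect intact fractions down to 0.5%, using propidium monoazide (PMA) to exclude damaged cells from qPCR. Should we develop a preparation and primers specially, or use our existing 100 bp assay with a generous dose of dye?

Once more, something lies between reagent and target, and sheltered targets stay unreacted. PMA is our trypsin or modifier, DNA its target, and the S-layer the suspected obstacle. Add the separate fact that salt weakens PMA, and we could credit this organism with longevity it lacks. We can't borrow the detergent, though, because it would let dye into living cells.

I would develop the assay, starting from *H. salinarum*. That species stays intact in 2 M NaCl with 15% sucrose while 5 mM EDTA takes its S-layer apart in ten minutes. PMA then suppresses dead cells by over ten cycles on a 580 bp amplicon. You get only six without EDTA, and three at 100 bp. Try both changes in our species, and before storage begins, check that live cells turn spherical yet keep their signal, and that killed cells lose at least ten cycles.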